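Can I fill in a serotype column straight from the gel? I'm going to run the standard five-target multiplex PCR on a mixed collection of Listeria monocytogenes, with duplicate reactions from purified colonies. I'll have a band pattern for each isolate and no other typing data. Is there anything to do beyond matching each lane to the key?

Best answer: Yes, treat every 1/2b profile (prs plus LMOf2365_2059 alone) as provisional. Serotype 4b strains of sequence type (ST) 782 and some 1/2a strains give that same pattern, because their marker genes don't match their antigens. Duplicates and in silico PCR simply repeat the error. How many 1/2b profiles are wrong isn't established. Unless an isolate is independently placed in an established 1/2b clone such as ST5, confirm it by core-genome multilocus sequence typing against references of known serotype, or with both O and H antisera. Until then, enter "1/2b PCR profile, serotype unconfirmed."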